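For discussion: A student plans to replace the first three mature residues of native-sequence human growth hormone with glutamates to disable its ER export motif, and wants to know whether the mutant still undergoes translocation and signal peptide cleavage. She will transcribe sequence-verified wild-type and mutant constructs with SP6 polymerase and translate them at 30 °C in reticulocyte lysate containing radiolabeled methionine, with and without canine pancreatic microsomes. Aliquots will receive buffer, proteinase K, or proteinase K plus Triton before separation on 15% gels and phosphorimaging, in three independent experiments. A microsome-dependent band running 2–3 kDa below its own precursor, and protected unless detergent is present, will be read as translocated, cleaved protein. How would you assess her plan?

Let's draw the cleavage junction first. Growth hormone has a 26-residue signal peptide, and the glutamates occupy positions +1 to +3. Signal peptidase mainly recognizes small residues at −1 and −3, which remain intact, as does the hydrophobic core that drives targeting. The new charges might affect processing efficiency, but that is what she is testing.

Could the gel fool us? Extra acidic residues can alter SDS binding and mobility, so comparing the mutant with mature wild-type hormone could make a cleaved protein look uncleaved. She instead compares each product with its own precursor, which carries the same substitutions. The charge effect should largely cancel, and a 15% gel should separate species of roughly 25 and 22 kDa, both above the bulk of the lysate's globin.

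We also need the label to survive cleavage, and it will, because mature growth hormone contains internal methionines. Glycosylation can hide the downward shift in other proteins, but the native hormone has no N-glycosylation site, and these substitutions cannot create one. Disabling export should not affect the readout either, since translocation and cleavage precede cargo selection for ER exit.

Next we ask whether protection really means entry. A compact hormone or an aggregate might resist proteinase K by itself, but it would probably also survive with Triton or without microsomes. Initiation at an internal methionine could give a shorter band, but that would appear without membranes too. Leaky or inactive microsomes would show up as failure of the wild type. The gel cannot identify the exact bond cut, but she only asks whether cleavage occurs.

I would go ahead as planned. A smaller, microsome-dependent band that is protected until detergent is added would be good evidence of translocation and cleavage, and I am quite confident that these controls leave little risk of misreading it.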